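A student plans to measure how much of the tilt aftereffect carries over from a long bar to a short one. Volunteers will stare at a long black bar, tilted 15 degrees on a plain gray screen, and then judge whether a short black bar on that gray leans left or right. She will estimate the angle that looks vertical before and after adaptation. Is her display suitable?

Question 1. When can a gray test field hide transfer?

It can when the adaptor has a different background, as an illusory contour formed by offset lines does. The test bar then belongs among similar lines without offsets.

Question 2. Does that apply here?

No. Her adapting bar sits on the same plain gray as her test bar, so the backgrounds already match.

Question 3. What should she do?

She should keep the gray display and report the adapted minus the unadapted point of subjective vertical.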